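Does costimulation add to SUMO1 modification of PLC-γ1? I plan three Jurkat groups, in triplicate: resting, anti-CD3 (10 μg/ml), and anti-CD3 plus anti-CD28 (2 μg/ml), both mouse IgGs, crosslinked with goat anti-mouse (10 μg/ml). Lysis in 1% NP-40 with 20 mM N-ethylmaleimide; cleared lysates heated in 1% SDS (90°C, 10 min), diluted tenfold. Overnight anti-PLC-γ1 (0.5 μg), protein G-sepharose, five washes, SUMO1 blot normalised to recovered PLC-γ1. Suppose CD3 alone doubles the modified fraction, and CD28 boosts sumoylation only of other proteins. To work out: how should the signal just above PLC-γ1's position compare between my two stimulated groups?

The main way for CD28 to create a false difference is through other sumoylated proteins accompanying PLC-γ1 and migrating just above it. Heating in 1% SDS disrupts those noncovalent associations, and tenfold dilution permits antibody capture without much reassembly. N-ethylmaleimide blocks SUMO proteases and limits new disulfide links. Little of this contamination should survive five washes.

The stimulating antibodies also deserve attention, since cell-bound IgG enters the lysate, can bind protein G and, if unreduced, runs near PLC-γ1 at about 150 kDa. However, prior denaturation should impair its capture, and ordinary reducing sample buffer moves it to about 50 and 25 kDa, well away from the band of interest.

Finally, anti-CD28 competes for the goat crosslinker. It raises total mouse IgG only from 10 to 12 μg/ml, which is unlikely to weaken CD3 clustering appreciably.

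The signal just above PLC-γ1, normalised to recovered PLC-γ1, should therefore be about equal in the two stimulated groups, each roughly twice the resting value. Increased sumoylation of other proteins may appear in the input lysate, but should not raise this band.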